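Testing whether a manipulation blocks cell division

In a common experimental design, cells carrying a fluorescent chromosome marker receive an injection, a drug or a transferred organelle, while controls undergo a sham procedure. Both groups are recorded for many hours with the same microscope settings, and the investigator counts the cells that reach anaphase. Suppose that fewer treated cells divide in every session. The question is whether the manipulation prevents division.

A hasty conclusion would assign the whole gap to the manipulation, although some or all of it may exist only on the microscope. Matching the settings cancels imaging stress only when both groups tolerate it equally. If treatment makes cells more fragile, the artifact returns in every replicate, however small the P value.

Begin by comparing filmed controls with the usual incubator division rate. Poor progress is a warning, although good progress does not clear the treated cells. Then split each batch of treated and sham cells into filmed and unfilmed portions, matching labeling, medium and timing. Score all four together by an endpoint that requires no movie, such as chromosome staining after fixation.

Calculate the sham proportion dividing minus the treated proportion under each condition. The unfilmed deficit is attributable to the manipulation. The filmed deficit minus the unfilmed deficit estimates the imaging-dependent part, with approximate standard error √[Σp(1−p)/n], using each group's dividing proportion p and size n. Until these counts exist, report only reduced division under live imaging.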